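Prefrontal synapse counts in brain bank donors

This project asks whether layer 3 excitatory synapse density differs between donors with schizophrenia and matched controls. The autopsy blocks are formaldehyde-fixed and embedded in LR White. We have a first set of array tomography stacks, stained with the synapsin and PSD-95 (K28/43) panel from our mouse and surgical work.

Counting these stacks would make even controls look stripped of synapses, because K28/43 barely labels embedded autopsy cortex specifically.

1. Order K28/77, K28/74 and K28/37, since these siblings escape the failure.
2. Titrate them on serial 70 nm sections from several project donors, since the supporting evidence is sparse. Expect real puncta to span sections beside synapsin.
3. Stain all groups with one validated clone, so that counts are comparable.
4. Repeat any deficit with another, because one clone's failure can imitate disease.
5. Rescreen whenever tissue source or processing changes, because validation may not carry over.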